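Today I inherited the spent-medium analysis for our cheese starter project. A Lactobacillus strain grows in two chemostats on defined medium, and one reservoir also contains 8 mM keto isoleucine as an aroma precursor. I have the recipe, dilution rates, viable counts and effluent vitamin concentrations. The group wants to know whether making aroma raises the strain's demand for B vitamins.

First I must measure riboflavin in both finished reservoirs, using standard addition. Keto isoleucine can deplete it without cells, possibly by half or more, whereas thiamine forms adducts yet barely falls. Trusting the recipe would turn missing riboflavin into bacterial demand. The evidence is thin and comes from mammalian medium, so I will also follow sterile portions under our running conditions. Uptake is then dilution rate times each chemostat's measured inlet-minus-outlet difference, less the chemical loss rate in the vessel, all divided by viable cell density.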